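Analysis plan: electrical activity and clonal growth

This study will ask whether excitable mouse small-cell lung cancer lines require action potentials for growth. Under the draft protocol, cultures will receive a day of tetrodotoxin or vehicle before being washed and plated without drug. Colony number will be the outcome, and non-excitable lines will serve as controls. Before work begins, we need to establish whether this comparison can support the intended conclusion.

The obvious analysis would compare pretreated cultures with vehicle and take an absence of suppression to mean that firing is dispensable. That inference fails because washing ends the block before colonies grow. In such lines, pretreatment can increase colony formation, by a mechanism not yet established, while continuous exposure reduces it.

We will therefore add an arm kept in 1 µM tetrodotoxin from pretreatment through 10 days of colony growth. All three arms will undergo identical washes and be seeded at equal viable numbers. Within each independent experiment, we will divide each drug arm's mean count by the vehicle mean, then report those ratios across experiments with confidence intervals.

Suppression under maintained block, absent from non-excitable lines, will indicate that firing supports growth. A washout ratio at or above one will rule out pretreatment as a substitute. If neither treatment changes growth, we will verify that the cells fire and that the drug stops them.

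Maintained block versus vehicle will be the primary comparison, and washout will be reported as a distinct intervention.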